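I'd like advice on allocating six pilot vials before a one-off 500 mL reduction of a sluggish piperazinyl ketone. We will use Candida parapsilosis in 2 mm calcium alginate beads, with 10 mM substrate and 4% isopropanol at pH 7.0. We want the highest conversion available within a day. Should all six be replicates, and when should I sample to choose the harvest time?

Six identical vials would all inherit one unexamined choice, namely what crosslinks the carrier. Carriers can affect how well the catalysts inside them work, and replication cannot reveal a handicap that every replicate shares.

In your case, you could get a very precise calcium curve and mistake its endpoint for the best that the yeast can manage. On slow ketones, even with amine groups present, this organism can go substantially further in fresh zinc alginate. The evidence is limited, and the cause could lie in either the enzyme or the gel's permeability. Calcium's advantage comes with extended reuse, which you don't need.

Make zinc your leading option, and give two vials each to zinc beads, calcium beads and free cells, with identical biomass and ketone concentration. Cast both bead types from one slurry into the respective chilled 2% chloride, allowing 12 hours for curing and time for three Tris washes. Load 0.3 g beads per mL and sample at 2, 4, 8 and 24 hours. Confirm enantiomeric excess, then take your harvest time from the better bead's curve.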